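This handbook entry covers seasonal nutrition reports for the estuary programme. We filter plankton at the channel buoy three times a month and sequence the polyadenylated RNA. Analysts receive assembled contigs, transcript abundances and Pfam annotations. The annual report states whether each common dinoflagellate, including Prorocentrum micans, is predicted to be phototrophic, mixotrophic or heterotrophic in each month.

Build every species bin twice, using two reference databases, because the reference alone can decide the call.

1. Confirm that both cover the species, and record shared transcriptomes, which weaken the value of agreement.
2. Search and classify with identical settings to isolate the database effect. Varying thresholds within one database preserves its gaps, which mimic unexpressed genes.
3. Compare each database's monthly majority calls. Label unmatched switches unresolved, since either reference could mislead.
4. Before reporting a shared switch, check it against each bin's summed photosynthesis, carbon fixation and digestion expression, because both calls can be wrong.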